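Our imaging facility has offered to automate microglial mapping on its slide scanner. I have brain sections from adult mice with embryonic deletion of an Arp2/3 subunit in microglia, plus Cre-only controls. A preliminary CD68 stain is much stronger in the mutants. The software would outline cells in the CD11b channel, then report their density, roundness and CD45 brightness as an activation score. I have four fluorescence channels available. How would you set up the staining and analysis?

Outlining cells by CD11b is standard, but it assumes that reactive microglia keep the marker. After developmental Arp2/3 loss, some retain it while others lose so much that most microglia in a section may go undetected. The software would report a falsely low density and measure shape in a biased subset. These cells can also remain CD45-low, so your activation score could miss them.

Stain for nuclei, PU.1, IBA1 and CD11b. First confirm, in mutants as well as controls, that IBA1 labels the parenchymal cells with PU.1-positive nuclei. If it does, segment on IBA1. If it does not, count from those nuclei instead. Only then measure CD11b in each cell, using identical acquisition settings and a negative staining control.

For each mouse, report reference-cell density, the distribution of CD11b intensities, and CD11b-positive reference cells divided by all reference cells. Assess reactivity with CD68 or AXL on adjacent sections.

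This loss has been described in only one model, so inspect several fields by eye before scanning the batch.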